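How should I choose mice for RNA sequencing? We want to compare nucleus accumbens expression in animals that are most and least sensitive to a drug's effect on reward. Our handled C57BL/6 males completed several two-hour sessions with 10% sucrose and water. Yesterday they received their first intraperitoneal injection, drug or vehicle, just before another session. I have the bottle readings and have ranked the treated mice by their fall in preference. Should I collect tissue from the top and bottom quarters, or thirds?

Hold off on collecting tissue, because either cutoff might sort mice by their reaction to being injected. A first injection, including vehicle, can boost water intake in handled mice with little effect on sucrose intake. Since preference is 100 × sucrose / (sucrose + water), your most sensitive animals may simply have drunk the most water.

Subtract empty-cage drip and plot each liquid separately. If water also climbed in the vehicle group, rebuild the ranking.

After washout, inject vehicle immediately before testing every day, budgeting about two weeks. Avoid alternate days, on which the response can persist. Continue until water and preference on injected days match the ranges from three or four uninjected sessions. Three successive matches is a plausible standard, although it has not been validated. Stable sucrose intake tells you nothing about readiness here.

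Give the drug the next day alongside vehicle controls, and measure changes from the final vehicle sessions. Before labeling any mouse sensitive for sequencing, confirm that its sucrose consumption actually fell.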